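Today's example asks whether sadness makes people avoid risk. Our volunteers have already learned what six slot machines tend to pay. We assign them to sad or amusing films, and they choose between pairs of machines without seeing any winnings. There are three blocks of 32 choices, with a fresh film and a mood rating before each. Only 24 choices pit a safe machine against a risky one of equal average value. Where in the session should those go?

Put all 24 after the first film, and preregister that block's group difference. Many of you will have suggested eight per block, since we keep topping up the mood. But people can report just as much sadness after the third film while it barely sways their choices. Averaging across the blocks may sacrifice a third to a half of your effect, and halving an effect roughly quadruples the sample required. This fading is neither widely tested nor explained, so plot your pilot's choice differences by block, however convincing the ratings look.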